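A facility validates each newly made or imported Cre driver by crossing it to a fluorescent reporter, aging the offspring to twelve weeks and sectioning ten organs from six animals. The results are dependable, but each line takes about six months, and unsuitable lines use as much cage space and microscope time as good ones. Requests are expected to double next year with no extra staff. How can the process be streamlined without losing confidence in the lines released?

Validate in stages, so that poor lines fail early and only promising ones get full histology. Agree on pass criteria with the requester first, then work in this order:

- Before breeding, check MGI's Cre portal and the literature for known problems or an already validated alternative. Confirm identity, plus copy number for new alleles. For constitutive drivers, check embryo RNA-seq stage by stage from oocyte through early post-implantation, since a brief pulse can label the whole mouse however specific the gene is in adults. Early transcripts are only a warning, but favor CreERT2 if the line isn't built yet.
- Cross to homozygous reporters from one shared colony, and inspect the first litter's genotyping biopsies for unexpected widespread fluorescence against Cre-negative littermates.
- At three to four weeks, run blood by flow and examine the target and a few other organs from two pups. Stop lines with unacceptable ectopic labeling, since it is permanent. Missing target signal is not a failure if expression starts later.
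- Age only the remaining lines to twelve weeks. Collect all ten organs from six animals, but initially section three animals, covering both sexes, and cut the rest if results vary. Multi-organ blocks and slide scanning save the most staff time.

Well-documented imports usually need only identity, first-litter and target tissue checks, while inducible lines need induced and uninduced groups. Test germline recombination while the cohort ages.

Before switching, apply these rules to your past records to see whether three animals would have changed any verdict, and run the early screen alongside the next few full validations. If few lines fail, most of your savings will come from lighter histology and the shorter route for imports.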